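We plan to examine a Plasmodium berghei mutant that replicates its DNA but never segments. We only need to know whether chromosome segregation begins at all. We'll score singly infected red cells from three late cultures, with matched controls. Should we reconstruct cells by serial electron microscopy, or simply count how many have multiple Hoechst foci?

**Best answer**

Two parasites in one red cell could mimic segregation, but you are scoring single infections.

Counting spots does resemble a risky shortcut, in which an early milestone is taken for completion and later failures go unseen. In unsegmented schizonts, several foci may sit inside one envelope, so calling them nuclei can disguise a failed last division.

To be misled, though, you would have to be making a claim about that later step. Your foci may well share envelopes, but separated chromosome sets show that segregation began whether they occupy one nucleus or several. Reconstructing the membranes wouldn't change your answer.

Take the Hoechst route. Stain for ten minutes at 37°C, and report the fraction with multiple foci beside that of the controls.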